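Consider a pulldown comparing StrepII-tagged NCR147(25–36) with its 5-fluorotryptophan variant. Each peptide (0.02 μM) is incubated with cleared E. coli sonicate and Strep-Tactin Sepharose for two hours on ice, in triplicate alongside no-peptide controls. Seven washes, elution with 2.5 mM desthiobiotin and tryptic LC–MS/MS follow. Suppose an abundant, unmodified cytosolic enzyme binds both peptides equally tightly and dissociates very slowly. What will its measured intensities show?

The enzyme's signal depends on how much bait is captured, how much complex survives washing and how much arrives by other routes. At 0.02 μM, each millilitre contains 20 pmol of peptide, enough to carry roughly 1 μg of a 50 kDa protein. Even a small fraction of that is readily detected by LC–MS/MS.

The resin and tag could recruit proteins themselves. Strep-Tactin captures biotinylated protein from E. coli, but this enzyme is unmodified. Its abundance may leave some background on Sepharose, which the no-peptide controls measure and which seven washes followed by gentle competitive elution should keep low. Those controls cannot exclude binding to the tag, so a tag-only bait would help when assigning unknown partners. Here, however, tight binding to both peptides is given, and their shared tag provides no reason for a difference.

The washes could also remove bait, because StrepII binds Strep-Tactin with only about micromolar affinity. However, the concentration of sites within the resin is far higher, favouring capture and rebinding, and losses should be similar for both peptides. Fluorinating the tag's own tryptophan could upset that symmetry, but the variant as described concerns the NCR147 segment, and ordinary peptide synthesis leaves the tag unchanged. The enzyme's slow dissociation keeps it attached during washing. It does not hinder elution, since desthiobiotin displaces the tag and releases the whole complex. Trypsin then produces identical enzyme fragments in both samples, because the fluorine resides only in the bait.

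The enzyme should therefore show approximately equal intensities in the two peptide pulldowns, with a variant-to-parent ratio near one, and clear enrichment in both over the no-peptide controls, where it should be low or undetected.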